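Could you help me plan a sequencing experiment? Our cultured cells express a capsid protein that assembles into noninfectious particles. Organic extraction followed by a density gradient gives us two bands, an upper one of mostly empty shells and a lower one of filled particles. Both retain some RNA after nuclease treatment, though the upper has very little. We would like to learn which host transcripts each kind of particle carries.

Build the experiment around a parallel gradient from the same number of mock-treated cells, ideally in three independent runs. Nuclease resistance alone cannot identify cargo, because cellular RNA can come through this whole procedure without capsids. Your upper band is especially vulnerable because it holds so little.

Take two fractions from each mock tube, one level with each band, even where you see nothing. Background changes with density, so they are not interchangeable. Dialyze, digest, extract and sequence everything alike, and note the yields.

Test each band against its own mock in edgeR. Start with transcripts whose counts per million are at least eight times the mock value, at adjusted p below 0.01. Confirm them by RT-qPCR on equal volumes, then see whether breaking the shells makes them digestible, again including the mock.

Also score at least 100 particles per preparation by electron microscopy. A few percent of filled particles could account for much of the upper band's RNA. Suspect this if rebanding sharply lowers RNA per unit of capsid protein.

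This background has been characterized in few systems, so rely on your own measurements of it.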